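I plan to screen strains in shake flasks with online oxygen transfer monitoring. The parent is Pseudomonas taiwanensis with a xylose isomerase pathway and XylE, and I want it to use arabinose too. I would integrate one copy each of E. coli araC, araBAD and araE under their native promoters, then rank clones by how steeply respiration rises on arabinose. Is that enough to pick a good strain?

A respiration curve carries two separate pieces of information: when growth starts and how fast it then proceeds. Ranking by slope discards the first, which is where your design will suffer. In this background araE causes long lags on arabinose that differ from clone to clone, even as one natively controlled copy. The cells may make too much AraE on induction, or they may take in sugar faster than they can metabolize it.

A steep but late rise can come from mutants that have broken araE, since one batch is enough to select them. Your winner could therefore differ from what you constructed.

Build a version with just araC and araBAD under native regulation, omitting araE and its promoter. Existing uptake is sufficient, and growth starts promptly. Labs have had differing results with this, so run at least two clones of each design together at your intended arabinose concentration. Follow them for up to a week, noting onset and slope separately. Pick your strain from the araCBAD clones unless those traces show a benefit from araE.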